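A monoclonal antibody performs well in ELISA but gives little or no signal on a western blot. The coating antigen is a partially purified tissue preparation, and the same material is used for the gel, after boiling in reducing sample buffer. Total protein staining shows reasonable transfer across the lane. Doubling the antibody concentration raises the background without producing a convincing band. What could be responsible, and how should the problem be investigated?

Most likely, the antibody recognizes a conformational epitope destroyed by boiling and reduction. Dot equal amounts of native, SDS-treated, boiled, and boiled and reduced antigen onto nitrocellulose, then probe as usual. If only reduction abolishes binding, use nonreducing gels. If heat does, leave samples unboiled. If SDS does, use native PAGE or immunoprecipitation.

If all spots react, the target may be too scarce or transfer poorly, which total protein staining would miss. Load more or enrich it, and use a 0.2 µm membrane for small proteins or longer wet transfer for large ones. Membrane proteins can aggregate on boiling, so try 37 °C for 30 minutes. If these fail, try native PAGE, since the epitope might need two subunits that can reassociate in a spot but are separated on an SDS gel.

If even the native spot is blank, check the secondary antibody and try BSA instead of milk. Should blotting remain unsuccessful, immunoprecipitation with mass spectrometry can identify the target.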